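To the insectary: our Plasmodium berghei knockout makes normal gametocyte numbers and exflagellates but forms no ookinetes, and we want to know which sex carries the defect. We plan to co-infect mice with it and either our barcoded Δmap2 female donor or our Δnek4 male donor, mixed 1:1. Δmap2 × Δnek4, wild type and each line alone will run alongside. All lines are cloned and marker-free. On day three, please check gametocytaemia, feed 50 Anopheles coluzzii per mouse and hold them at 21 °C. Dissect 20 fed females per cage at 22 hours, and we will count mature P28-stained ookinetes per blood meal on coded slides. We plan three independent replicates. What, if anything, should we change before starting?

The first thing to settle is whether the donors are the right way round, and they are. Δmap2 parasites cannot release functional male gametes but supply fertile females, while Δnek4 parasites supply fertile males and have females that cannot support ookinete development. Rescue by Δmap2 therefore points to a female defect in your knockout, and rescue by Δnek4 points to a male defect. Normal exflagellation does not exclude the latter, since motile gametes can still fail to fuse.

Co-infection puts both partners in the same blood meal. Unequal growth could shift the mixture, but three days allows limited drift unless one line is markedly slow, and nothing you describe suggests that. Many pairings will be unproductive even at equal proportions, so successful crosses should yield fewer ookinetes than wild type. Your donor cross provides the right benchmark.

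P28 also appears on activated females and arrested zygotes, which could mislead if you counted every stained cell. Scoring only mature forms on coded slides deals with that, while the single-line controls will reveal any leakiness. The barcode should have no bearing on a microscopic count, and you need no drug selection to interpret it.

The mosquito conditions also fit. Anopheles coluzzii supports ookinete formation at 21 °C, and its main complement-like attack comes after the parasites cross the epithelium. Some ookinetes will be leaving the blood meal by 22 hours, but enough should remain to distinguish rescue from a background near zero. Fifty mosquitoes should normally provide twenty fed females, and three independent replicates are reasonable for such a large expected difference.

I would start as planned, without changes. Read each replicate against its own donor cross, and interpret a failure to rescue only when that control has worked. If neither donor rescues under those conditions, the likely reading is that both sexes are affected. I am confident this design can identify a clear sex-specific defect.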